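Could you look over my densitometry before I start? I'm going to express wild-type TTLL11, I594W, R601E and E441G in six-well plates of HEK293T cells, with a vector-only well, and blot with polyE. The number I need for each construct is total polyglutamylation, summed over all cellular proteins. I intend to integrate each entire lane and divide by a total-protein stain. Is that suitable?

Yes, whole-lane integration suits your question. Summing becomes misleading when the result is called activity on tubulin, because I594W and R601E retain an unidentified polyE band between α- and β-tubulin while losing much of their tubulin modification. You are counting polyglutamylation on any protein, so that band belongs in your number whatever its identity. Check that the enzymes are expressed at similar levels, choose an unsaturated exposure and integrate every band. Then divide by total protein and report each construct alongside the vector and E441G baselines, as you intended.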